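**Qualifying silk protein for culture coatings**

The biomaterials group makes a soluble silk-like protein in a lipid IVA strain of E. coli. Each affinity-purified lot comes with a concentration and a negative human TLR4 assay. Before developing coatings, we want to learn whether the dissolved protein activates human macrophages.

Most people would go straight to macrophages, but TLR4 testing misses other bacterial stimulants.

1. Mix each milligram with 200 µl of washed polymyxin B resin for 8 hours at room temperature, then remove the beads. This can greatly reduce contaminant activity. Evidence is sparse, so check recovery on a sample first.
2. Compare treated and untreated protein at equal concentrations on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, aiming for buffer-level signal at your working dose. Cells with little CD14 can underreport contamination despite detecting synthetic lipopeptides well.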